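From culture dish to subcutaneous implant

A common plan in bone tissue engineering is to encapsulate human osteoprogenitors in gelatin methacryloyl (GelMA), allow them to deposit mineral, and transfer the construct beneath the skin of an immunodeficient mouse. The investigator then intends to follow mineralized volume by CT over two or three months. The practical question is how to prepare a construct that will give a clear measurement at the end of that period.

Such a construct needs BMP-2 at implantation. Without it, precultured 5% GelMA loses its mineral under the skin of male NSG mice and forms no bone. The signal persists for about three weeks and is absent after about five, although these times are approximate. Waiting longer therefore removes the target that the investigator hoped would strengthen.

The reason is unsettled. Cell-made growth factors may be too scarce to sustain mineralization, or the deposited mineral may dissolve or be cleared. BMP-2 works in either case, since it recruits and differentiates progenitors. Mineralized volume then increases for about two months, producing hybrid human-mouse bone with marrow and a mouse-derived shell.

Preculture serves the separate purpose of early visibility. Three days in growth medium with 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES, followed by osteogenic medium for one or four weeks of culture in total, makes BMP-2-loaded implants detectable by one week.

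For a study lasting months, load each 65 µL gel at implantation with 22.5 µg BMP-2 in 40 µL fibrin glue as the starting dose.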